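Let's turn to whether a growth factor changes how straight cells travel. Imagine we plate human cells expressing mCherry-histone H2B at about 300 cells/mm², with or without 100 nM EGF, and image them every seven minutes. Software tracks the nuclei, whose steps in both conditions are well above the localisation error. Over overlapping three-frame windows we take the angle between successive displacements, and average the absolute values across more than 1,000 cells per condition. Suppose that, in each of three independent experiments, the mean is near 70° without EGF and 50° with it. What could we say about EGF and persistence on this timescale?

Our readout responds to how much a nucleus changes direction between successive seven-minute steps. Straight travel gives 0°, and completely uncorrelated steps average 90°. If EGF did nothing to direction, we would expect matching means.

Could speed alone separate them? Position error inflates the angles of short steps, so faster cells can look straighter. Here, though, steps in both conditions are well above that error, making it an unlikely source of a 20° gap.

Could dropping the sign mislead us? We would lose any left or right preference, so steady curving and random wobbling could give the same mean. However, either is a departure from straight travel, and a smaller absolute angle still means less turning per step. For steady curving alone to give these values, cells would have to complete circles in roughly 35–50 minutes, which is implausible for ordinary crawling. A gentler bias could exist without undoing the comparison, whereas averaging signed angles would cancel the very turns we want to measure.

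We can say that movement is directionally persistent in both conditions and that EGF makes it more persistent over these 14-minute windows, reducing the mean turn by about 20°. Straightness over hours and handedness are separate questions.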